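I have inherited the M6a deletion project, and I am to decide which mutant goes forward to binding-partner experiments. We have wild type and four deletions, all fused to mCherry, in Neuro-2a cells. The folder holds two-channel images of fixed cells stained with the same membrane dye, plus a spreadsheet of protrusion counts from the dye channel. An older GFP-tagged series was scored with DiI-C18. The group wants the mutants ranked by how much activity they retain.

The ranking depends on seeing whole tubules, which may be only 100–200 nm wide. DiI can fill these poorly, and our other dye is unvalidated. The strongest inducers would lose the most, so an impaired mutant could look close to wild type.

First, I will trace mCherry. My baseline will be an mCherry-tagged membrane protein that reaches the surface without making tubules. Soluble mCherry would be a poor match because tubules contain so little cytoplasm.

Second, if we want a common stain, I will try NBD-C6-sphingomyelin for its better tip labeling. I will fix in 4% paraformaldehyde for 30–60 minutes, stain at 5 µM in PBS for 1–3 hours at room temperature, and rinse gently without detergent. NBD overlaps GFP, so only the red series qualifies.

Third, because the staining evidence is qualitative and rests on one protein, I will trace the same cells independently in both channels. Detection is stain count divided by tag count. Coverage is stained length divided by tagged length for matched tubules, and the longest deserve particular attention. If either ratio is below one by more than my repeat-tracing error, I will change labels, or optimize and revalidate. Extra dye may not help.

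Fourth, those ratios cannot reveal fixation damage, which affects both channels. Fixation can shorten protrusions or roughly halve their number, and the loss for M6a is unknown. I will compare mCherry counts and lengths live and fixed for every construct, including the control. If either drops, I will rank from fast, gentle live imaging.

Finally, I will count protrusions longer than 5 µm in about 30 cells per construct, keep the length distributions, and score detached fragments separately. Fixed tubules can tremble, so I will scan quickly and compare frames. Any antibody goes on after fixation, since it can collapse live tubules. I will report them as protrusions, because many may be retraction fibers.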